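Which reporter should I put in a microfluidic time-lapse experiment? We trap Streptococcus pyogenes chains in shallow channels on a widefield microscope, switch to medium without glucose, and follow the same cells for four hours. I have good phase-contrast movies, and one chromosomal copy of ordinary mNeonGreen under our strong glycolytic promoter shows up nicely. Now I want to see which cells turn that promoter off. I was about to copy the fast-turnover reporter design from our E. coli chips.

Use mNeonGreen with an LDD-ending ssrA degradation tag. Your E. coli design probably ends in ASV, which can make a single-copy reporter almost invisible in S. pyogenes. Trapping cells gives you their histories, but each must still be bright enough to measure. Untagged protein has the opposite drawback, since most of its signal lingers for hours after synthesis stops.

LDD is often used as a non-degradable control, yet in this species it has a half-life of roughly three hours and is only slightly dimmer than untagged protein.

1. Encode codon-optimized mNeonGreen followed by the full S. pyogenes ssrA tag, with its last three residues changed to LDD, and a stop.
2. Put untagged and promoterless controls at the same integration site, because position affects expression.
3. Perfuse low-autofluorescence, RPMI-based defined medium. Start with a 100× objective and about 300 ms exposures. Confirm that growing cells clearly exceed the promoterless control before recording anything long. This check matters most, because decay rates predict brightness poorly.
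4. If your strain is susceptible, give growing cells 100 µg/mL spectinomycin, with water as the control. Using background-subtracted fluorescence, calculate k = −ln(F(t)/F(0))/t and half-life = ln(2)/k. Compare repeatedly imaged fields with rarely imaged ones so that bleaching is not counted as degradation.
5. Image during growth, at arrest and hourly afterward. With complete shutdown and unchanged exponential decay, expect to lose about a fifth by one hour, half by three and 60% by four. Cells will dim without disappearing.
6. Block translation at arrest in a separate channel. Compare its brightness distribution with that of untreated cells before calling any bright cell active.

These expectations rest on bulk decay in one strain and promoter, with brightness judged qualitatively, so trust your on-chip calibration. However often you take frames, LDD will not resolve shutdown differences of minutes.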